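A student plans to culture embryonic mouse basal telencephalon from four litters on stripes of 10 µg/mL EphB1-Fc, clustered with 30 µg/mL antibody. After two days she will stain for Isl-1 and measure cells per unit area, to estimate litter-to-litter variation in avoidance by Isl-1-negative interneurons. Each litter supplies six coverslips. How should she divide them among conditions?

Unequal stripe widths might seem a danger, but counting per unit area corrects for them.

The allocation depends on whether one customary dose is enough for a mixed culture. A strength established on a sensitive target can leave a less sensitive one looking inert. In these cultures, striatal neurons appear indifferent at 10 µg/mL but accumulate at 50, so a study of their response would have to reserve coverslips for the fivefold higher dose.

For that to matter, the measurement must include the more demanding response. Hers concerns only interneuron repulsion, for which the standard coating suffices.

She should therefore give each litter three coverslips at 10 µg/mL and three with Fc alone, matched in molarity and antibody. She can then average the interneuron preference within each condition and litter, and compare the four litters on the standard coating.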